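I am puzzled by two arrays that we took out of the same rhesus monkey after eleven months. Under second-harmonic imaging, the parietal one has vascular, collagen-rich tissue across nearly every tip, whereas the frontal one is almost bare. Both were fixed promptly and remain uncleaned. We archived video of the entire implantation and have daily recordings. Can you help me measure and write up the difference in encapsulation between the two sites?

The difference may have arisen on the day you removed them. If pia came away with only the parietal array, its normal collagen would make that site look heavily scarred, even with vessel walls masked.

Start by extracting video frames of each site before insertion and with the array seated. Transfer the electrode grid onto the earlier frame. Draw the vessels in the attached tissue as viewed toward the tips, reverse the drawing left to right, and orient it to the grid. Vessels that follow their preoperative courses mark original pia. This rests on limited evidence, so try wrong positions and angles as controls.

Then read the recording history of the matching channels. Strong spikes until the end favour pia moving during extraction over failed insertion. Fading spikes could reflect gradual lifting, and silence is inconclusive.

Since scar may also be present, add a nuclear stain and look for densely cellular growth running from the base along the shanks without obvious vessels. Compare the sites using only probable fibrosis, then repeat with unresolved electrodes included.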